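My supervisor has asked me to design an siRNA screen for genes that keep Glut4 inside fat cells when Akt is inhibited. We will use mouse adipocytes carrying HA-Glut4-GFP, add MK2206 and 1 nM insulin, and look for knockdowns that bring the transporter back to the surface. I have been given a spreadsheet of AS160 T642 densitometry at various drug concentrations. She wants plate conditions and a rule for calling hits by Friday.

Every hit will be defined against the block, so I need that right first. The spreadsheet can't locate it, because Glut4 may stop responding while much of the phosphorylation remains. Enough drug to flatten those values could bury real hits under off-target effects. Not every lab sees this separation, so I'll look for it in a pilot.

That means two serum-free hours, an hour in vehicle or MK2206 (half-logs, 0.01–10 µM), and half an hour with or without insulin. I want three runs of about 50 cells per condition, stained without detergent and read as background-subtracted HA/GFP. I'll keep the first concentration that shrinks the gap between stimulated and matched unstimulated cells to a tenth of the vehicle gap or less. I anticipate around 1 µM.

Before ordering plates, I'll require drug-resistant Akt2-W80A, at roughly endogenous levels, to bring back the whole insulin curve at that concentration and be neutral without drug. Those cells become my positive control. Hits must reproducibly exceed inhibited nontargeting controls with two independent siRNAs.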